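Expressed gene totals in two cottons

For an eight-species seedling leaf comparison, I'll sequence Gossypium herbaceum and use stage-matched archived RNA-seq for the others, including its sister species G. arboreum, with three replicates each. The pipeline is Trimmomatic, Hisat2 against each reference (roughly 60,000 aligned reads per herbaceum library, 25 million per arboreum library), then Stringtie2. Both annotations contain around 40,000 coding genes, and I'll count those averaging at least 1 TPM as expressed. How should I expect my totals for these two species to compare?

The herbaceum libraries have only 60,000 aligned reads, about 400 times fewer than arboreum. TPM adjusts for library size but cannot recover genes with no reads. An average-length gene at 1 TPM would yield roughly 25 reads per arboreum library and 0.06 per herbaceum library. Even across three replicates, you would detect only about 16% of such genes in herbaceum, and about 60% of those at 5 TPM.

Many leaf genes lie in that range, so expect the herbaceum total to be lower by thousands, even if the two transcriptomes are nearly identical. Sequence herbaceum to around 20–25 million aligned reads per library and compare at matched depth before interpreting any difference biologically.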